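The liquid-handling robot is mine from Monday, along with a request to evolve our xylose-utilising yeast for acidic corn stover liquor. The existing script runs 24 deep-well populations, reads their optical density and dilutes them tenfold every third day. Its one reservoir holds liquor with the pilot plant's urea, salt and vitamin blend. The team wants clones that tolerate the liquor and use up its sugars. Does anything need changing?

Yes, because wells could plateau before touching xylose, and the robot would faithfully propagate tolerant cells that never use it. I'll add a reservoir with 10 g/L yeast extract for sixteen populations, so they can grow through to xylose. Tenfold dilution may carry over enough cells to shelter unadapted ones, so I'll target OD600 0.1 at most. Afterwards, clones go back into concentrated pilot medium, where only some may thrive, and low residual xylose and high biomass decide. This approach is thinly tested, so I'll assay spent wells from both media throughout.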